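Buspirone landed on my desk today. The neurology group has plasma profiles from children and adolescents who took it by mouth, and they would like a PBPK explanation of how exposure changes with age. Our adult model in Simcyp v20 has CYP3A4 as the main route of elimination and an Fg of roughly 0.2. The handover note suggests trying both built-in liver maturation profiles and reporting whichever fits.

Would that comparison really tell me about the liver? In this version, choosing Salem also gives the intestine a CYP3A4 curve that starts below adult levels, while choosing Upreti gives it no ontogeny. About four fifths of absorbed buspirone is lost in the gut wall, so that accompanying change could decide the result. For tacrolimus, which has a similar Fg, default Upreti can overshoot AUC by around twofold, and extending Upreti to the gut may close most of the gap. That idea has little evidence behind it and labs disagree, so I have to find out whether it applies to buspirone.

What I need is a grid of two livers by three intestines.

1. I will log the intestinal parameters that load with each hepatic option.
2. I will overwrite them so that Salem and Upreti share a maturing gut, then a flat gut, then a gut given Upreti's hepatic parameters. I will not vary CYP3A5 ontogeny. This is the step that separates the organs.
3. To confirm that the edits took effect, I will export and plot both organs' abundances, Fg and clearance against age. AUC should fall wherever I have added enzyme.
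4. I will divide predicted by observed AUC, Cmax and, where measurable, trough to obtain fold errors (FE). For thinly sampled children, the prediction at their observed peak time will serve as Cmax.
5. I will summarise direction with 10^mean(log10 FE) and size with 10^mean(|log10 FE|). The latter is good up to 1.25 and acceptable up to 2.
6. I will fit a line of FE against age and favour an accurate combination whose line is nearly level.

If the winning liver depends on the intestine I assume, I must tell the neurologists that these oral profiles cannot identify hepatic maturation. I also need to be modest about mechanism. Intestinal mRNA points to higher expression in young children, but protein measurements point the other way, and a fitted model cannot settle that.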